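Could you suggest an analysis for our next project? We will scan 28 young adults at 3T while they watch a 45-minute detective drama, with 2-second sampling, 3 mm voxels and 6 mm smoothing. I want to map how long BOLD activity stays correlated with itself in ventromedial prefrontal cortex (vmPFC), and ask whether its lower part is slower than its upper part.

Each voxel's series mixes brain activity with physiological and scanner noise, and lower vmPFC loses signal near the sinuses. You might expect that loss only to shorten timescales. In data like yours, however, voxels with lower temporal signal-to-noise ratio (tSNR) tend to have longer autocorrelation, so a slow lower vmPFC is not automatically a conservative finding. Results differ between labs, so measure the direction yourself.

1. Compute each voxel's tSNR as its mean before denoising divided by its temporal standard deviation.
2. Fit a·exp(−bt) + c to its autocorrelation out to 100 seconds. Decay time is where the fit reaches 0.1. Flag fits that never do.
3. Plot decay against tSNR per participant, within and across both subdivisions.

A flat relation lets you keep the original map, and a positive one means low-tSNR estimates may be shortened. If it is consistently negative, regress decay on tSNR across vmPFC voxels and report adjusted and unadjusted maps, since adjustment may remove real differences. Call lower vmPFC slower only if both maps agree.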